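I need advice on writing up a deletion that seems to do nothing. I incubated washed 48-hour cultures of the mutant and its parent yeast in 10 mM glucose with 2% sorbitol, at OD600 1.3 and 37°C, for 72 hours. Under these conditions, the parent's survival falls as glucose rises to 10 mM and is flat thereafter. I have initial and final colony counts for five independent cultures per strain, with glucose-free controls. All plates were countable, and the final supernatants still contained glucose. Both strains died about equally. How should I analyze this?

An ordinary comparison of the two strains will do. A negative result can mislead when glucose is far above the dose needed for full killing, as the conventional 110 mM can be, because the excess can conceal strong protection. Your 10 mM is where the parent's killing first levels off, so that concern does not apply and you can use the counts you have.

1. Convert colony counts to colony-forming units (CFU) per milliliter, using the dilution and plated volume. Average any duplicate plates so that each independent culture contributes one value per condition and time point.
2. Calculate each culture's survival as S = final CFU / initial CFU, and take log10(S). This accounts for differences in the number of living cells at the start.
3. Examine the glucose-free controls. Both strains should survive well. If the mutant dies without glucose, report that separately, because a general survival defect complicates the comparison.
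4. Subtract the parent's mean log survival from the mutant's. This is protection in logs, where zero means equal survival and one means a tenfold improvement.
5. Put a 95% confidence interval on that difference. Use a Welch interval for independent cultures, or a paired interval if each mutant culture was run with its own matched parent on a separate day.
6. Plot all five values for each strain, and give the estimate and interval beside them. State the strain background, culture age, density, temperature, duration and glucose concentration. Mention that glucose remained at the end and that counts were above the detection limit.

If the interval includes zero, write that no protection was detected at 10 mM glucose, the lowest dose giving full killing in this background. A nonsignificant difference can still conceal a modest benefit, so use the upper confidence limit to say how much protection remains compatible with your data.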